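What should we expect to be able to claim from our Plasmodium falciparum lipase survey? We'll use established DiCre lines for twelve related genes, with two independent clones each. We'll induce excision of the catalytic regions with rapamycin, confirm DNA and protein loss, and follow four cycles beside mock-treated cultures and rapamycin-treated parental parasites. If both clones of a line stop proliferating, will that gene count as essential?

Rapamycin toxicity is the obvious objection, and your treated parental culture controls for it. A subtler issue is that you are seeking rare cases in a possibly redundant set, with absence of growth as the signal. If technical failure gives that same signal, the ordinary majority can contribute most of the hits. That happens with disruption by selection-linked integration, where dispensable genes sometimes never yield integrants, so failures have to be left undetermined.

The confusion depends on not knowing whether the gene was ever inactivated. You start with living lines and confirm the loss directly, so a failed modification cannot pass for a lethal one.

Proceed as planned. Where verified excision stops proliferation in both clones while controls grow, write "essential" for asexual growth under your conditions. Where parasites keep multiplying, write "dispensable in vitro" and report their growth rate.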